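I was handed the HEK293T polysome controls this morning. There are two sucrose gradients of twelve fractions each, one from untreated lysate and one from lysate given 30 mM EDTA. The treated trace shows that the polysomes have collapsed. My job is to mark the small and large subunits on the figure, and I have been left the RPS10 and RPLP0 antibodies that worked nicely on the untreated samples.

Those antibodies report where proteins are, and I cannot assume the proteins stayed attached once magnesium was chelated. RPS10 apparently comes away almost entirely at this dose, so following it could make me label the loading zone "small subunit." RPLP0 should split between bound and released pools.

I'll therefore run RNA from all twenty-four fractions first and place my labels on 18S and 28S. Then I'll blot everything, looking for RPS10 in light fractions lacking 18S. Its release hasn't been established across buffers or cell lines, so that overlay is my check.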